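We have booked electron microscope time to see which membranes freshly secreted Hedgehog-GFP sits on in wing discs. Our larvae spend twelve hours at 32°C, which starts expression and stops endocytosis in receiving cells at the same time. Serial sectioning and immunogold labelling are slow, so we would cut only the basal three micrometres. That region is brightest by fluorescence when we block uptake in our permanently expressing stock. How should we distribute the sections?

Cut across the full apical-to-basal axis, including the lumen. Your permanently expressing stock contained Hedgehog before the block, and its basal signal may represent old protein or a higher dose. Protein induced as the block begins forms apically biased puncta without basal buildup, so your planned sections would exclude much of your target. Because that bias is only qualitatively established, first take full-depth confocal stacks of siblings given the same twelve-hour shift. Use their XZ views to allocate microscope time, expecting to favour apical and subapical membranes while still sampling basolateral ones.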